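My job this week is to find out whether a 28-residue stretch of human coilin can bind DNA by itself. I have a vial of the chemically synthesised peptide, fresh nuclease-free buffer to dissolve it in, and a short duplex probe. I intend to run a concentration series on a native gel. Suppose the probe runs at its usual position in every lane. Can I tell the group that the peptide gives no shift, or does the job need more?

The name coilin makes me pause. When that protein is expressed in E. coli, it brings along bacterial RNA that lasts through boiling in SDS and electro-elution, and the RNA weakens or hides its DNA shift. With such a stock I would compare RNase-digested and mock-digested portions before trusting a negative.

But where would RNA come from in my tube? This peptide is a product of chemical synthesis and is going into clean buffer. It has never been inside a bacterium or touched a lysate. There is no bacterial RNA to remove, so I have no reason to digest it.

That leaves the ordinary assay. I'll dissolve the peptide, hold the probe concentration constant, and add increasing amounts of peptide in the same binding buffer. I'll run a probe-only lane alongside, then look for slower bands and for loss of the free band.

If the lanes all match, the finding applies to this isolated stretch and leaves full-length coilin as a separate question. I'll tell the group that the peptide gives no detectable shift over the range tested.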